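When two materials contribute to one optical channel, the reading is easily ascribed to whichever the experimenter had in mind. Bacterial spores, for example, are boiled to release dipicolinic acid, which is estimated by ultraviolet absorbance. Other substances, still unidentified, can absorb enough to make a mutant nearly devoid of the acid appear normal.

Emission behaves similarly. When parasites inside macrophages are counted by a red fluorescent label, certain flavonol drugs raise the background, probably by lodging in the cells and glowing. The drugs then appear weaker than they are. Both errors distort a comparison because the background's share differs between samples.

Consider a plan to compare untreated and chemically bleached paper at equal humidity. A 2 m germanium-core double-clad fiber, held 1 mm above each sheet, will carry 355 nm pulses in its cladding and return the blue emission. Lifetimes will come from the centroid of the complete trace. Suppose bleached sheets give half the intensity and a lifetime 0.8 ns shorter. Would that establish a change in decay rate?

Here again the target is not the only contributor, and weakening it gives the other more weight. Paper stands where the acid and parasites stood, while the fiber supplies the background. Because fiber light arrives early, an increase in its share from 4% to 8% would explain the entire shift. Faster decay has not been established.

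Unlike the biological cases, this one may need no second assay. In tissue instruments of the same construction, fiber fluorescence arises mostly at the launch end. Sample emission follows this burst by the round-trip time, about 10 ns per meter, so 1.6 m can permit gating. The paper instrument should behave likewise, but verify that a nonfluorescent blank returns to baseline before the paper's pulse begins, roughly 20 ns after the burst. Open the gate in that interval, subtract the constant baseline, include five to seven lifetimes, and compare the recalculated centroids.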